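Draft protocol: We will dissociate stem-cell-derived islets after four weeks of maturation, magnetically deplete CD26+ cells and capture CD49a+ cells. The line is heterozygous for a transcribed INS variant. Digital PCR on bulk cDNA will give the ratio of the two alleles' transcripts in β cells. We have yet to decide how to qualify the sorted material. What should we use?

Comments: A marker rule defines this sample, and unintended cells can meet such rules. In blood, for instance, excluding white cells by CD45 also removes some tumor cells. This sort can retain δ cells, although reports are mixed, so anyone assigning genes to β cells should check with an insulin and somatostatin stain.

To mislead, however, the extra cells must contribute to the measurement. Both terms of your ratio are insulin transcripts, of which δ cells supply essentially none. They would dilute both alleles equally and leave the answer unchanged, so ordinary checks suffice.

1. Confirm INS enrichment by routine qPCR.
2. Calibrate the allele assay on a known equal mixture.
3. Measure and report the ratio, without adding a somatostatin stain or correcting for δ cells.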